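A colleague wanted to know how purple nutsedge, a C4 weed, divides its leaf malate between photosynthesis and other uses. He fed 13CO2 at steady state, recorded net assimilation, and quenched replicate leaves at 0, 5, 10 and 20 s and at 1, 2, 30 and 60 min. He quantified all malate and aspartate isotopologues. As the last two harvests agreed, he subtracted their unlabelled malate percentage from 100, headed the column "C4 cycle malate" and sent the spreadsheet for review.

That column should be headed "upper bound". Leaves probably hold malate that labels in seconds through photosynthesis, malate that labels over minutes for other purposes, and nearly inert stores. Late harvests count the first two together, however well they agree, and could give twice the active share or more. His existing data allow a more specific estimate.

1. Inspect unlabelled aspartate (m0). It should decline in a single phase towards zero, typically passing below 10–20% within two minutes. Aspartate shares its oaxaloacetate source with malate and is usually almost all active, which lets it mark the progress of photosynthetic labelling.
2. Put aspartate m0 on the x axis and malate m0 on the y axis, both in percent, keeping each leaf as its own point.
3. Fit y = a + bx using only 0–20 s, before slower pools gain much label. Look at the residuals to confirm that this window is linear in nutsedge.
4. Report 100 − a with its confidence interval. This is the essential change, because a represents the malate still unlabelled when the fast pool has fully labelled.
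5. Multiply total malate T by (100 − a)/100 for the active amount. Remove T × a/100 from the m0 amount, keep the m1–m4 amounts (one to four labelled carbons), and recompute percentages.
6. Look for corrected m0 nearing zero by two minutes and m1 peaking around 75–90%. Later negative values are expected and do not describe photosynthesis. Early agreement with aspartate is automatic and proves nothing.
7. Add the 0–5 s slopes of absolute malate and aspartate m1. The sum should at least equal net assimilation, which tests only the labelling.

Slower malate turnover would bias the estimate downwards, and inactive aspartate would bias it upwards. Experience comes from grasses, labs disagree, and the pool sizes lack independent confirmation. He should show both estimates to see whether the difference matters in this sedge.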